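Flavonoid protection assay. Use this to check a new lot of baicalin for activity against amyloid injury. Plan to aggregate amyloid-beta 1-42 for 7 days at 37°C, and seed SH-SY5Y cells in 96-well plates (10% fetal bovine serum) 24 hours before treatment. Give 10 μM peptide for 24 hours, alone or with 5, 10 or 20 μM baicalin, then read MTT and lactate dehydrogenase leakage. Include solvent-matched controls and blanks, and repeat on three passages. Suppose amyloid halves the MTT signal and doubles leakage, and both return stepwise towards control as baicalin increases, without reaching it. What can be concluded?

The treated wells differ from the amyloid-only wells by containing baicalin, so I want to know what else it could do to these readings. My first thought is that it might be toxic itself, since no baicalin-only group is listed. But 5 to 20 μM for a day in 10% serum is a modest exposure, and toxicity large enough to matter should flatten or reverse the recovery at the top dose. Here both measures keep improving. A little hidden toxicity would make me underestimate protection, and it could not readily create this pattern.

Next I wonder about assay chemistry, which solvent matching would not cancel. Baicalin is a reducing polyphenol and can convert some MTT without cells. It would have to replace a sizeable part of the lost half of the signal, which seems unlikely at these concentrations, and blanks containing baicalin would show it. Amyloid can also depress MTT readings by changing formazan handling without killing cells. However, the doubled leakage independently indicates membrane damage, and direct dye reduction would tend to raise a tetrazolium-based LDH reading, whereas this one falls. To explain everything away, I would need baicalin also to inhibit the released enzyme substantially over the same doses. That coincidence is much less likely than protection, and spiking baicalin into cell lysate would check it easily.

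I conclude that this lot is active, giving partial, concentration-dependent protection against injury from aggregated amyloid-beta 1-42 in SH-SY5Y cells at 5 to 20 μM. Incomplete recovery is no sign of a faulty lot. The assay does not tell me whether baicalin acts on the cells or on the peptide, and I would need the previous lot run alongside it to claim equal potency.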